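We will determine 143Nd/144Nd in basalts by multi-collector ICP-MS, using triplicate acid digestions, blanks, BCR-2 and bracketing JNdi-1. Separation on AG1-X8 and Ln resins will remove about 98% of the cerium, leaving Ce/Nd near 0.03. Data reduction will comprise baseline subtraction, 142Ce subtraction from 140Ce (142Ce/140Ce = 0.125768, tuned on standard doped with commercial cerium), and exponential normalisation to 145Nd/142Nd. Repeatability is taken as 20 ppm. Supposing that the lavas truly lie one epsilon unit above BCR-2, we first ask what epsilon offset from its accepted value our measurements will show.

The lavas should read about +1 epsilon unit, or 100 ppm, above the accepted BCR-2 value, five times our repeatability.

One possible bias is that the columns fractionate cerium, so the remaining 2% may differ from the commercial cerium used to tune the correction. Any error at mass 142 would then reach 143Nd/144Nd through the normalisation. At Ce/Nd of 0.03, however, cerium contributes only about 1.2% of the signal at that mass. A 1 per mil error in 142Ce/140Ce therefore shifts 145Nd/142Nd by roughly 12 ppm. That ratio spans three mass units and 143Nd/144Nd spans one, so the final error is about 4 ppm. Matching our repeatability would take roughly 5 per mil of fractionation, and mimicking the signal would take 25, far beyond the per mil or so plausible for so heavy an element. BCR-2 also passes through the same columns and will share much of any shift.

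We therefore expect an offset of +1.0 ± 0.2 epsilon units, with BCR-2 matching its accepted value within error, and will read the difference as real.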